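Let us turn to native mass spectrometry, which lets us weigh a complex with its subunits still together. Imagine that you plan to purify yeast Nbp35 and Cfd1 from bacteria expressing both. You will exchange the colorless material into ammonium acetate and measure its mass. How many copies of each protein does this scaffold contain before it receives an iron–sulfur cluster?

The spectrum counts whatever stayed together through purification, and that may differ from the apo assembly. Recombinant human NUBP1 can arrive as a dimer with virtually no cluster. Chelate it and you get monomers, which pair on cluster binding. We cannot assume that yeast follows suit, but these proteins also share cysteine sites between subunits, so we check.

Split your sample three ways. Leave one portion alone. Give another a night at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0. Give the third salt of equal ionic strength instead. Exchange buffers and weigh them at equal concentration, alongside folded proteins lacking the shared cysteines.

Next, offer the chelated and mutant samples iron and sulfide anaerobically with DTT, and separately offer iron alone. Desalt, then measure mass, iron and sulfide at once. The cluster gets credit for reassembly only if both cysteines and sulfide are required.

If nothing separates, inspect folding, thiols and leftover metal before deciding. If chelation and mutation yield the same smaller species and salt does not, take that as your apo stoichiometry.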